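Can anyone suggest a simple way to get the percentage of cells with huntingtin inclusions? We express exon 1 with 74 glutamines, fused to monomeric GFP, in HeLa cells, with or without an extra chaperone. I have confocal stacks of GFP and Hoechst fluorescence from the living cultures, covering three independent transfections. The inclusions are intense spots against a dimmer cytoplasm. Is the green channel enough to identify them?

Best answer: Most people would start by thresholding the green channel and counting cells with a bright spot, and that is the right approach here.

A single channel becomes a concern when huntingtin is detected by immunostaining. One clone may outline or miss an inclusion that another fills, so you would co-stain for a different epitope before trusting the count. Your signal comes directly from GFP in living cells. No antibody has to bind, and epitope availability cannot affect what you see.

Go ahead and segment the cells, using the nuclei as seeds. Define GFP-positive cells against untransfected background, then choose size and intensity cutoffs for inclusions and check them by eye on a few coded fields. Apply the same settings to both conditions. For each transfection, divide the number of GFP-positive cells with at least one inclusion by the number of all GFP-positive cells, and multiply by 100.

Treat the transfections as your replicates, check that expression and survival are comparable, and report the percentage with visible inclusions of the tagged protein.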